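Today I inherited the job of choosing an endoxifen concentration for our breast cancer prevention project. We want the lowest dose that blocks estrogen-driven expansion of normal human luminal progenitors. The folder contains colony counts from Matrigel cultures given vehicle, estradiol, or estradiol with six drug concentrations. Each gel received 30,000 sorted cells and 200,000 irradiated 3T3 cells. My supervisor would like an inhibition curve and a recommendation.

Those 200,000 fibroblasts in the treatment gels catch my eye. They can nearly double progenitor frequency on their own, leaving estradiol little to add. An inhibition curve is scaled to the gap between vehicle and estradiol, so I could be fitting a dose to counting noise. Without feeders, I can hope for roughly a twofold window. I need that window before recommending anything.

1. I'll measure the sorted input's frequency as colonies divided by epithelial cells plated.
2. I'll set 50 µL of phenol red-free, growth factor-reduced Matrigel in each well of a 96-well plate and add 50,000 progenitors alone. That should be dense enough to sustain them.
3. They'll get seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract.
4. For seven more days, without extract, they'll get vehicle, 10 nM estradiol, or estradiol plus each endoxifen dose. I'll include 500 nM fulvestrant with and without estradiol. Feeding every two to three days seems sensible, though it is untested.
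5. I'll dissociate the gels, count viable cells and run matching colony assays on feeders.
6. From the frequencies, I'll calculate inhibition as (estradiol − estradiol with drug) ÷ (estradiol − vehicle), then fit the curve. I'll also calculate expansion as (final frequency × cells recovered) ÷ (input frequency × cells seeded).

Spare gels will spend 48 hours in 5% charcoal-stripped serum before a 24-hour estradiol or vehicle exposure. I'll read PGR, GREB1, H19 and ESR1 together, and may also sample treatment day seven. PGR tends to respond, but I won't discard a preparation merely because it and TFF1 don't.

The supporting evidence is slim, density may explain part of the feeder difference, and labs don't all agree. My first run must therefore show vehicle near input and a gain that fulvestrant erases. Then I'll choose the lowest dose that restores vehicle frequency without harming viability.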